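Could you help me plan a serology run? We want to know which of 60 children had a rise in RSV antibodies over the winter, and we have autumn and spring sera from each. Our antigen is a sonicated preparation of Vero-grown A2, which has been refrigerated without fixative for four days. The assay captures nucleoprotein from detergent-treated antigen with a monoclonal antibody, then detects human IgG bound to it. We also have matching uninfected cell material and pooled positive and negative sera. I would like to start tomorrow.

You can start tomorrow with the antigen you have. Sonication and several days of refrigeration matter greatly when an assay needs prefusion F on virus particles. That protein refolds irreversibly, and on unfixed A2 its prefusion form is nearly gone within about three days. Your wells capture nucleoprotein, however, so the shape of F plays no part in the signal. A fresh harvest or a formaldehyde titration would add nothing to this measurement.

1. Coat the plates with the nucleoprotein capture antibody, then wash and block them as usual.

2. Titrate the detergent-treated antigen against the positive and negative pools. Choose a dilution that separates them well with low background, and use that dilution throughout. Handle the preparation under your normal RSV containment rules.

3. Add viral antigen to the test wells and equally diluted uninfected material to matching control wells. Incubate and wash.

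4. Add serial dilutions of each serum in duplicate. Keep each child's autumn and spring samples on the same plate, so that differences between plates cannot look like a rise. Include both pools and blank wells on every plate.

5. Wash, add the anti-human IgG conjugate, wash again, and develop all plates for the same length of time.

6. Subtract the absorbance of each uninfected control well from that of its antigen well. Fit the dilution curves and interpolate titers at a cutoff chosen in advance. Repeat any plate whose controls fall outside your established limits.

7. Divide each spring titer by the autumn titer. Apply your prespecified criterion, conventionally a fourfold rise, and decide beforehand how to treat titers below the detection limit.

Report the outcome as the proportion of children with a rise in anti-nucleoprotein IgG, with a confidence interval.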